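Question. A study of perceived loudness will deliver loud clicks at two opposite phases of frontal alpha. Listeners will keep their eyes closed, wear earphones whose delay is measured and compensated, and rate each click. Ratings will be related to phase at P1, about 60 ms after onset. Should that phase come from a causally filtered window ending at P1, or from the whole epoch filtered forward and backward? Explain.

Model answer. Sound delivery delay is the usual concern in phase targeting, but it has already been compensated.

The important difference is that one method describes an instant partly from what happens afterwards. When a strong event follows, the estimate becomes a mixture of the state of interest and that event. Groups that began differently are then drawn toward the same value.

Forward and backward filtering of alpha takes in about 200 ms of future signal, which includes the click's later evoked waves. Trials whose rhythm aligns with those waves should shift little, whereas opposed trials can swing sharply. Ratings would be assigned to misleading phases, and the investigators might decide that they had never achieved a contrast at P1.

With loud sounds and strong eyes-closed alpha, zero-phase analysis can show perfect opposition at onset and only about 40° of separation at P1, where a causal estimate retains about 170°. The probable reason is evoked activity leaking backward. A successful onset check therefore gives no protection, and the collapse is no evidence of bad targeting.

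Choose the window ending at P1, and apply the endpoint-corrected Hilbert transform. Fourier transform the raw window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass spanning 0.75 to 1.25 times the listener's alpha frequency, invert, and take the last sample's angle. Relate the ratings to this angle, describing it as where the prior rhythm was heading, since the filter lags.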